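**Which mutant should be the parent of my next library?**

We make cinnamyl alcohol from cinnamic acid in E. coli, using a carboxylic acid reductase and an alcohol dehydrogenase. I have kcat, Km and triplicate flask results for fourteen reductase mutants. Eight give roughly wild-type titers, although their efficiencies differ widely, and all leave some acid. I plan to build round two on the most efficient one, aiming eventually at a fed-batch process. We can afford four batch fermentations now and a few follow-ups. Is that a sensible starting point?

**Accepted answer**

Use those fermentations to choose the parent, because you don't yet know whether you should be evolving toward more activity.

Your reductase makes cinnamaldehyde. If the dehydrogenase can't keep pace, the aldehyde can damage proteins and cells, or get oxidized back to acid after you have spent ATP and NADPH on it. Unconverted acid can thus mean either too much reductase activity or too little. Flasks run at lower flux and may conceal the difference. Even a mutant about tenfold less efficient could be your best production enzyme.

1. Discard the obvious flask failures. Retain everything with healthy growth and a titer comparable to wild type, allowing for the spread of your triplicates. Don't mark anything down for acid.
2. Work out v = kcat × S/(Km + S) for each retained mutant over a plausible range of acid concentrations, and divide by the wild-type value. Look at kcat/Km too, as intracellular S is a guess.
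3. Ferment wild type, your best flask producer, **the slowest retained mutant**, and whichever fills the biggest hole in the activity range. This step matters most. Keep the spread even if the flask titers are tied.
4. Take time courses of alcohol, acid and cell density, plus aldehyde if you can. Improved growth and conversion at lower activity point to overload. Check that independently by expressing less reductase.
5. Repeat the winner and try it in fed-batch before making the library. A batch winner can still stall under feeding, and extra mutations may add nothing.

If it stalls, look at the dehydrogenase and its cofactor. An NADH-using replacement for an NADPH-dependent enzyme is worth testing under feeding, where benefits missed in batch may appear. Simply adding more enzyme or NADPH regeneration can backfire.

Evidence for slow winners is sparse, and the aldehyde explanation is largely inferred. Give the slow mutant a vessel, and let your replicated results pick the parent.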